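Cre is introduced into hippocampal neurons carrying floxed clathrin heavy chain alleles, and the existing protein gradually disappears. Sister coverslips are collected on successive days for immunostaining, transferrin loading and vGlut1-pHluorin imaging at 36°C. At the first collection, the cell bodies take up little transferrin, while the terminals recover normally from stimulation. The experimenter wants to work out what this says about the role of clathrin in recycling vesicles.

Let c be background-subtracted clathrin staining divided by that in untransfected neighbors. Deletion lowers c over time, and each process follows its own curve. Uptake, U(c), is mostly gone by c ≈ 1/4. Retrieval, R(c), stays nearly normal there but collapses around 1/8, even in warm neurons. Low U with normal R therefore arises under both dependence and independence. To separate them, measure c daily down to 0.1 or below and plot U and R against it. Findings differ between laboratories, so verify where your own R falls.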